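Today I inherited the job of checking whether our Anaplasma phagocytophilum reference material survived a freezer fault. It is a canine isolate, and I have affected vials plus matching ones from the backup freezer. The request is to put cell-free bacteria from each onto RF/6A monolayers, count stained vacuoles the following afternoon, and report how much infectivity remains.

I need the original vacuoles to still be there when I count. In RF/6A cells they can start emptying and seeding neighbors at about 18 h, making good material look severalfold weaker. Adding 105 µM chloramphenicol at 16 h and keeping it on until fixation at 24 h should hold them, since release needs bacterial protein synthesis. However, that timing comes from a single strain. I will first transfer hourly supernatants to fresh cells to see when this isolate emerges, then treat both sets of titration wells two hours before that.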